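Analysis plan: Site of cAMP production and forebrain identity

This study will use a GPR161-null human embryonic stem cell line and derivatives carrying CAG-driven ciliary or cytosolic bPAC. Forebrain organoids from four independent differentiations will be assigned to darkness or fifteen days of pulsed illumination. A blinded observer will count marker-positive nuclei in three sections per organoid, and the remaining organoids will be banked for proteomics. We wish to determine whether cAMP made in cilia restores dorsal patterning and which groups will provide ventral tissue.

Predictions. Both illuminated bPAC groups are designated active treatments. Sustained cAMP from either compartment, or from forskolin, suppresses ventralisation in this system, so using the lit cytosolic group as baseline would understate ciliary rescue and put dorsalised tissue in the ventral bank. We expect ventral fractions to be highest in the parent regardless of light, similar or somewhat lower in dark bPAC lines, and lowest in both lit lines. Supporting evidence is limited, so we will estimate each effect without assuming equal potency or complete suppression.

Pilot. Parental organoids will receive continuous 500 nM forskolin or vehicle. Rescue will strengthen the expectation that cytosolic bPAC is active.

Dark activity. We will use F198Y, because wild-type bPAC partly rescues without illumination. Cultures will be handled under 660 nm light, and each dark line will be compared with the parent.

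Illumination. Pulses will last 100 ms at 470 nm every two minutes, as 500 ms pulses can reduce viability. Lit parental organoids will control for light itself.

Primary analysis. Sections will be pooled to give one ventral fraction per organoid. For each construct, the light effect is the mean dark fraction minus the mean lit fraction. We will fit construct, light and their interaction, blocking by differentiation, and report both light effects and their difference with 95% confidence intervals.

Interpretation. Ciliary rescue alone will be reported as sufficiency. Specificity requires the interaction to support a larger ciliary effect, and will be claimed only for the dose and duration tested. If both constructs rescue, we will titrate light or expression downwards and measure ciliary and cytosolic cAMP.

Banking. Ventral tissue will come from the parent after sibling staining. NKX2.1 and NKX2.2 will be scored independently of PAX6, since they need not change reciprocally. FOXA2 and GSX2 will establish whether the tissue resembles hypothalamus or ganglionic eminence.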